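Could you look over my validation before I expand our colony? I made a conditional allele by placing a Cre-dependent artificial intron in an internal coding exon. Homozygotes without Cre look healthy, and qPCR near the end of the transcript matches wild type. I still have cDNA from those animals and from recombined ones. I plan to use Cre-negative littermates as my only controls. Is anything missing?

Calling this allele normal now could give you a control group that is already short of intact mRNA. The intron's donor can join the next native exon, discarding the host exon's downstream portion, B. Your assay counts those messages too. At an affected locus, some transcripts can lose B before Cre and essentially all do afterwards.

First, run qPCR across the junction of B and the next exon in all three groups. For both assays, subtract the reference gene's Ct, then the mean wild-type ΔCt, and calculate 100 × 2^(−ΔΔCt). A shortfall specific to the B junction points to skipping.

Next, amplify from the preceding exon into several later exons and sequence every band. Skipping gives the wild-type length minus B.

Finally, confirm that B's length is not divisible by three and that its loss creates an early stop. Otherwise, choose another site, since functional protein might survive Cre.

Some insertions behave normally, and nobody knows how many skip, so let your own measurements decide. Keep wild-type controls meanwhile.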